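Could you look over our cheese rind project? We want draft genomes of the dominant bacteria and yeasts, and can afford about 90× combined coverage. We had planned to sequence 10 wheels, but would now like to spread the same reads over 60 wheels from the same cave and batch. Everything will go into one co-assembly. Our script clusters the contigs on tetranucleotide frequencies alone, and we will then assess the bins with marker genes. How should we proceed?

Your script uses only tetranucleotide frequencies, which come from the contig sequences themselves. It never sees which wheel supplied a read, so dividing the same reads among 10 or 60 labels leaves its input unchanged.

The division matters when a binner uses coverage in each sample. On simulated communities, CONCOCT, MaxBin and MetaBAT become less accurate when a fixed total is stretched across many thin libraries. Findings vary from lab to lab, and anyone feeding those programs 1.5× per wheel should simulate the design first. Your clustering has no such dependence.

Trim the reads, co-assemble them and drop very short contigs, whose composition estimates are noisy. Cluster the remainder as you normally would, then estimate completeness and contamination with bacterial or fungal markers as appropriate. Look closely at bins with duplicated markers, since close relatives can have similar composition however many wheels you sample. The assembler will still have about 90× to work with, so go ahead with all 60 wheels and your existing script.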